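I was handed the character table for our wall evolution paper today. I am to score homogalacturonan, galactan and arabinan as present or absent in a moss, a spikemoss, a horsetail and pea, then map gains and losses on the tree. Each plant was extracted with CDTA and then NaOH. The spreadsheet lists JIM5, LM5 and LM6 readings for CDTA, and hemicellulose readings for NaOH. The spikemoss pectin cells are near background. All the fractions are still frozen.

A loss on the tree needs a believable absence, and I don't have one. Spikemoss pectin epitopes come out mainly in NaOH, which nobody probed for pectin. If I score these cells as zero, I could turn a difference in solubility into three evolutionary losses. They stay marked unknown until I have done the following.

1. I will thaw the spikemoss NaOH extract and probe it with JIM5, LM5, LM6 and LM19. This matters most. Should I skip JIM5 because alkali removes the esters it prefers? No, it can still recognize homogalacturonan after 4 M NaOH. That varies between labs, so LM19 is my check for the unesterified polymer.
2. I will repeat CDTA alongside if there is enough antibody. The spikemoss hemicellulose readings can stand as they are, since those signals belong almost wholly to NaOH.
3. I will pilot both antibody groups on both extracts of the other plants. Horsetail galactan and arabinan may also favor alkali, although the evidence there is tentative.
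4. For each antibody, I will divide the NaOH signal by the sum of the CDTA and NaOH signals, taking unsaturated spots from equal starting wall mass. I can drop an extract only if it is negligible across replicates. This ratio gives me neither a mass fraction nor an esterification character.
5. If a signal surprises me, I will pretreat arrays with increasing amounts of the matching enzyme. It should weaken relative to buffer alone.
6. If pectin still looks sparse, I will get sugars measured in the original walls, both extracts and the residue, and label some sections. Simply extracting for longer won't settle it.

Then I can score a verified signal in either extract as present, leave unresolved blanks as unknown, and map the characters.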